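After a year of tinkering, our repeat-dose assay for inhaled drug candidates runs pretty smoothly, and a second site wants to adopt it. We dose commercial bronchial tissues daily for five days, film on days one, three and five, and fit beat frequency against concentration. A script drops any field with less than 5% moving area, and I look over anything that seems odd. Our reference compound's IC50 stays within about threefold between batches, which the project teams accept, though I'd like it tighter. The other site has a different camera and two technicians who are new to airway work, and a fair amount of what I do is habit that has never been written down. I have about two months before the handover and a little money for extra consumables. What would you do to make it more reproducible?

I would spend the time on a written protocol and a shared trial run. Threefold is respectable for primary tissue, so aim first to preserve it.

1. In the first fortnight, have someone film and question you through a run. Record mucus washes, dose volume, stock handling, time from dosing to filming and field selection. Turn your "seems odd" judgements into rules with example clips.
2. Revisit the 5% filter. Dropping fields that the drug has stopped biases the IC50 upwards and may add variability. Report moving area for every field alongside frequency, and reanalyse old batches to see whether agreement improves.
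3. Check survival independently, since largely dead tissue can pass that filter with a plausible frequency. Measure LDH and TEER on filming days and resazurin at the end. Where either corroborates low viability, report the insert as cytotoxic and omit it from frequency and area fits. No cutoff is validated, so try 50% of vehicle viability, check against histology and lock it.
4. Match acquisition, using at least 120 frames per second, similar microns per pixel and 37°C verified at the insert after a fixed equilibration. Run one locked script, checking its motion threshold on each camera with live and fixed tissue.
5. In weeks three to five, train both technicians, then have them work from the protocol unaided. Use at least three inserts per concentration and five preset fields each, normalised to baseline and vehicle.
6. Finish by running the same tissue lot and reference stock at both sites, twice if affordable. Agree limits for vehicle frequency, moving area, TEER and IC50 beforehand, and swap videos to separate analysis differences from handling.

Ask the supplier now to reserve one donor, since donor changes could explain much of your spread.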